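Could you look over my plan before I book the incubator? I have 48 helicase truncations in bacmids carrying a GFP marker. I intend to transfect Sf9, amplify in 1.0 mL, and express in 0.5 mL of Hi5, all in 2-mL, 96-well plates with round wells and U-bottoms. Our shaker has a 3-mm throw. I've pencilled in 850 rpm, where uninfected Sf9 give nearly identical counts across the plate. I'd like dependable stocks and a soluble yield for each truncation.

The change that matters most is to replace 850 rpm with 1,200 rpm, from transfection onward. Your even counts describe small, healthy Sf9. Once infected, they swell and sink faster, by about 1.6-fold for a 25% gain in diameter. Both they and Hi5 tend to settle even at 1,000 rpm, so your stocks would be at risk before expression began.

Start with a pilot plate, as support for this speed is limited to one lab's work. Confirm that the 3 mm is the orbit's diameter, then shake Hi5 at 0.5 mL and infected Sf9 at 1.0 mL. When the Sf9 are clearly enlarged, stop and look straight away for pellets. Count the upper liquid before and after resuspending, and treat any real gain as settling. Check also that the seal is dry and viability is comparable to flasks.

For the screen, use breathable seals, 27 °C and around 70% humidity, with about four days at most per incubation. Carry a few truncations in flasks to compare titer and yield. If GFP is patchy, exclude settling first, then amplify a second time to even out the weak wells.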